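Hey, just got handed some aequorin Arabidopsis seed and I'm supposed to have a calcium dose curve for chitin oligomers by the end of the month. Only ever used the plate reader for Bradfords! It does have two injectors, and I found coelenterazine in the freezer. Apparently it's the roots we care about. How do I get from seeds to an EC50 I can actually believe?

Start by sowing today and checking that the reader measures luminescence, which Bradfords don't need. Sterilise the seed, chill it for two days and grow it vertically on half-strength MS for about seven days.

The evening before reading, put excised roots into a white 96-well plate, one to three per well, in 100 µL of 10 µM coelenterazine in dilute MES buffer with 1 mM calcium chloride. Keep them dark overnight. Whole seedlings are gentler to handle but add shoot signal.

Read each well every second, taking a minute of baseline, then inject 50 µL of threefold elicitor and follow for ten minutes. Use the second injector to discharge the remaining aequorin with 150 µL of 2 M calcium chloride in 20% ethanol, and read until the signal fades. Divide each second's counts by the total counts still remaining, and convert with the published aequorin calibration. This corrects for root size.

Pilot with buffer and 1 µM chitooctaose. A weak discharge suggests old coelenterazine or poor expression, while a saturated detector means you need less tissue or gain.

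Then run buffer and about eight doses from 0.1 nM to 10 µM, six wells each, priming from low to high. Fit a four-parameter logistic to the peak rise, excluding the immediate injection spike. Believe the EC50 when both plateaus are visible and three independent days agree within about threefold.

Call it an apparent EC50, because root chitinases can cut chitooctaose into weaker fragments within minutes. This may matter little for an early peak in Arabidopsis, so check by repeating the series with the chitinase inhibitor acetazolamide at 1 mM, added 30 minutes beforehand and included in the injection. Match solvent and pH, check that it leaves a flg22 response unchanged, and report both values.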